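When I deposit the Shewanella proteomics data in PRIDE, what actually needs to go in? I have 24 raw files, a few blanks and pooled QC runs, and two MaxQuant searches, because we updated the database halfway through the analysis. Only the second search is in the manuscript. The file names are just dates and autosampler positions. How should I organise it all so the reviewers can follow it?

Deposit all 24 raw files, the pooled QCs, the blanks and only the second search, provided it covers everything reported. Include its zipped MaxQuant txt folder, mqpar.xml and exact FASTA, and state the software version and database date. Native MaxQuant output normally makes this a "partial" submission, which is widely accepted.

Keep the raw file names, since renaming breaks their link to the search. Instead, add an SDRF metadata file mapping each to its strain, condition and replicate. A short README should identify blanks and QCs, give the run order and link outputs to figures.

Upload with the PRIDE Submission Tool, allowing a week for the accession. Keep the dataset private, cite the PXD number in the manuscript, and test the reviewer login before sending it to the editor.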